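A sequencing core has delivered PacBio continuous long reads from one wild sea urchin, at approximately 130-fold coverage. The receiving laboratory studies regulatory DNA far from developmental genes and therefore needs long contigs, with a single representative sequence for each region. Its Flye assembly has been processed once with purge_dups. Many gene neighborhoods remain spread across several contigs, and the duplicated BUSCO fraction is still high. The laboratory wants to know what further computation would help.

Every long read records a molecule from either the maternal or the paternal chromosome, whatever the instrument. Sufficiently different alleles therefore form separate branches during assembly, and contigs end at the junctions. Purging removes a branch's contig, the haplotig, after those ends have formed. If that branch's reads were absent, the junction could disappear altogether.

The procedure follows from this. Flag haplotigs with purge_dups, then run LAST and last-split against the assembly containing both branches, so that reads find their own allele. Withhold those assigned to haplotigs. Build a completely new Flye assembly from all other reads, aligned or not. Continue these cycles until no haplotigs remain. Because affected regions retain only about 65-fold coverage, revise the purging cutoffs every cycle and stop treating half depth as sufficient evidence.

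Filtering can also cost real sequence, so the stopping point need not be the optimum. Among cycles that preserve BUSCO completeness, choose the strongest combination of N50 and low duplication, and polish that haplotype mosaic. Experience is limited to Nanopore tunicate assemblies, so verify the benefit against the once-purged urchin draft.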